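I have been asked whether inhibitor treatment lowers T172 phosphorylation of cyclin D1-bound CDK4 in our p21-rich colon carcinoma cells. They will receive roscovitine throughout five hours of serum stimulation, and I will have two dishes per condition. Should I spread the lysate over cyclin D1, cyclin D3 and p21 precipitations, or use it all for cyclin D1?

Recovering a kinase through one partner gives me pause, since treatment can change the mixture that comes down and conceal a loss in one subset. That requires phosphorylated kinase to persist elsewhere in the captured pool. Palbociclib produces such a result: the p21 precipitate declines while the cyclin precipitate holds steady, probably because active complexes end up p21-free.

My treatment, however, is sustained CDK2 inhibition in cells expressing p21. Under these conditions T172 phosphorylation falls in the cyclin precipitate itself, which is exactly the pool I was asked about. I will use everything for cyclin D1, run two-dimensional gels, and compare the most acidic CDK4 spot, as a fraction of total CDK4, between drug and vehicle.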